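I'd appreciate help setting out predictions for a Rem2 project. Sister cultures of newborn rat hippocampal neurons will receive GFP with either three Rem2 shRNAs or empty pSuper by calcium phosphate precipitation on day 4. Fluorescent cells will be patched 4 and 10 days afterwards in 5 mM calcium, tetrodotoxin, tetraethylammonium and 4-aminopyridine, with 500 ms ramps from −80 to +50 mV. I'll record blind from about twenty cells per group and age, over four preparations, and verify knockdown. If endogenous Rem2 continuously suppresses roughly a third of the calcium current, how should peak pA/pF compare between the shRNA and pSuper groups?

If Rem2 removes a third of the calcium current, control neurons carry two-thirds of the unsuppressed amount. Complete relief would therefore raise current density by a factor of 1.5. Suppose the experiment instead gave a misleading result despite good recordings and verified knockdown. The cause would have to lie in something those checks cannot see.

One candidate is the transfection, since calcium phosphate and plasmid expression can stress neurons and there is no untransfected group to reveal a shifted baseline. However, both groups receive the same precipitate, GFP and vector backbone, so a shared proportional change cancels in the ratio. To hide a 50% increase, transfection would have to nearly abolish Rem2's action or leave currents too small to measure. Neither is likely in healthy neurons four to ten days after a brief exposure.

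A second candidate is hairpin expression itself, which empty pSuper does not reproduce. Off-target effects could alter channel expression or cell size, but cancelling the full effect would require an independent fall in current density of about a third. That is possible, although nothing here specifically predicts it, and dividing by capacitance largely allows for size changes. Rescue with shRNA-resistant Rem2 would confirm the attribution of any difference.

Finally, imperfect dendritic clamp and inactivation during the ramp can distort peak currents, particularly in older neurons. Both groups share these errors, which are more likely to modify the measured difference than erase it.

Peak inward pA/pF should therefore be larger in the shRNA group at both ages, by up to about 50%. For illustration, −20 pA/pF in controls would become about −30 pA/pF. If suppression scales with Rem2 abundance, 70–80% knockdown would give roughly a 35–40% increase, with less at four days if residual protein persists.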